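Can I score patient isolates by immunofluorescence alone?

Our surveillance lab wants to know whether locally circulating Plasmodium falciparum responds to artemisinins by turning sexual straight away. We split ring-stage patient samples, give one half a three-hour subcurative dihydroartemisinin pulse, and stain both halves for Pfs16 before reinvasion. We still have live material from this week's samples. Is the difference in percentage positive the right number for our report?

Best answer: Only if you label it marker positivity. Dihydroartemisinin can raise the Pfs16-positive fraction within the treated ring cycle without any detectable extra gametocytes developing. Evidence for this is thin, so check your own isolates.

Keep both halves in N-acetylglucosamine after washout (day 0) to stop multiplication. Measure each half's parasitaemia on day 1, before rupture. On day 4, count only clearly D-shaped or elongated gametocytes per red cell on Giemsa smears. Percentage conversion is 100 × day-4 gametocytaemia / day-1 parasitaemia. Report gametocytaemia too, and call any rise confined to Pfs16 unconfirmed.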